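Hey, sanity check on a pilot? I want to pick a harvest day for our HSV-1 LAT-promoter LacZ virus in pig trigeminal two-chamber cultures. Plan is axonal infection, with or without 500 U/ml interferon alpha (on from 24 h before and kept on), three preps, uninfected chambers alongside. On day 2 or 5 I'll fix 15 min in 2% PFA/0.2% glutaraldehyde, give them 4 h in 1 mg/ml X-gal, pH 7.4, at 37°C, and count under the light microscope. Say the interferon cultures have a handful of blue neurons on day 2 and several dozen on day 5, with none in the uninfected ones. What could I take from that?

X-gal turns blue wherever enough active beta-galactosidase has built up. The neurons' own enzyme is lysosomal and works best at acidic pH, while the bacterial reporter works well at your pH 7.4. Could older cultures develop enough background to fool you? That's unlikely with only four hours of staining, and the uninfected chambers of the same age would go blue too. If they're blank, you can attribute the colour to the virus.

You might also wonder whether any promoter would give that rise. Interferon suppresses lytic gene expression, so a delayed increase fits LAT promoter activity well. Showing that the pattern is unique to LAT would take a comparison promoter, but your choice of harvest day doesn't depend on that, since you need to know when this reporter is readable.

So I'd conclude that, under interferon, many more neurons have detectable LAT-promoter-driven LacZ on day 5 than on day 2. If the three preps agree, harvest on day 5 and keep the staining conditions as they are.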